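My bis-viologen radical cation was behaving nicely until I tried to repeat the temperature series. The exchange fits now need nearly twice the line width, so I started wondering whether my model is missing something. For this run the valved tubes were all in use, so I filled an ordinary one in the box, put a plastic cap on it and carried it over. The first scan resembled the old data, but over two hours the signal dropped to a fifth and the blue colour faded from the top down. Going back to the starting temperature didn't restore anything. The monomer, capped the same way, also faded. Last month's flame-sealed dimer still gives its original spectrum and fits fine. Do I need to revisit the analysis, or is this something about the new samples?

This looks like oxygen getting into the new samples, so leave the analysis alone. Viologen radical cations react rapidly with air, and fading from the top down, in both monomer and dimer, points to a leaking cap. Dissolved oxygen can broaden the lines while it consumes the radical, and your sealed dimer shows that the model and spectrometer are fine.

Discard this series and make fresh samples in a flame-sealed or valved tube. For flame sealing, bring the tube out on a closed stopcock adapter, do three freeze-pump-thaw cycles and seal under vacuum with the solution frozen. Use freshly degassed solvent, and leave tubes in the box overnight if you can. A cap with Parafilm won't reliably last a temperature series, particularly as cooling draws air in.

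Before committing to the run, record two spectra 30 minutes apart, checking that the width and double integral agree. Repeat the starting temperature at the end too.

If a properly sealed sample still fades, suspect the solvent or box atmosphere, and watch a portion kept inside the box. If it stays blue but the lines remain broad, dilute it twofold to check for intermolecular exchange. Keep last month's tube as your reference for each session.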